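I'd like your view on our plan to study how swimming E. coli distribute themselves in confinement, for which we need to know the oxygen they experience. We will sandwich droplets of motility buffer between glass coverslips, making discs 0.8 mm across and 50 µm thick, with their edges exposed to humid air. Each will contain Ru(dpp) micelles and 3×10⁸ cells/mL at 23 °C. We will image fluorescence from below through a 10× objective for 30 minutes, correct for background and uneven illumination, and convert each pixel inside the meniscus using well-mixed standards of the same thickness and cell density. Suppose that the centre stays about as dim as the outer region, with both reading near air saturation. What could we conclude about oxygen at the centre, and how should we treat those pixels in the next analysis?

Oxygen quenches Ru(dpp), so a dim centre suggests plenty of oxygen. My first hesitation is that glass seals both faces and the cells are respiring, so I want to see whether diffusion from the rim can keep up.

For a disc with uniform consumption, the steady drop from edge to centre is qR²/(4D). I'll assume a respiration rate of 10⁻¹⁸ mol per cell per second. With 3×10¹¹ cells per litre, q is 3×10¹¹ × 10⁻¹⁸ M/s, or 0.3 µM/s. Taking R as 0.4 mm and D as 0.002 mm²/s, the drop is (0.3 × 0.16)/(4 × 0.002) = 6 µM, against roughly 260 µM at air saturation. Even fivefold faster respiration, generous for motility buffer, gives only 5 × 6 = 30 µM.

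Could depletion simply be slow to appear? The diffusion time is about R²/(4D) = 0.16/0.008 = 20 seconds, so 30 minutes is ample to reach steady state.

Could the optics be hiding a bright, depleted centre? Background and illumination are corrected, the coverslips fix the path length, and the standards match both thickness and scattering by cells. The meniscus could distort the rim, but the centre is far from it. Bleaching or dye loss could imitate oxygen, yet either would have to cancel a radial gradient almost exactly to leave a flat image, and I have no reason to expect a large gradient in the first place.

What if the bacteria gather centrally? That would increase local consumption, but substantial depletion would then brighten the centre, which is not what you see.

I would conclude that the centre is near air saturation, allowing for a shallow dip that may be below your resolution. I'm quite confident, because the measurement and the transport estimate agree independently. Keep the central pixels as valid data, convert them with the same calibration as the other interior pixels, and analyse the cell distribution as occurring in well-oxygenated, nearly uniform conditions.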